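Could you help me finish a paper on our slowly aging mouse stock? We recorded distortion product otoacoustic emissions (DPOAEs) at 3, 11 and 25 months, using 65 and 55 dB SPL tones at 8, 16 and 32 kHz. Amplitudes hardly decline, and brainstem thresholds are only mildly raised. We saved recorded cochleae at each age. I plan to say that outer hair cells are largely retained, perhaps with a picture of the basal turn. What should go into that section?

Count the outer hair cells in your saved cochleae at every place you intend to describe, especially the 8 and 16 kHz places. Old mice with good hearing can keep nearly youthful emissions where roughly half to three quarters of these cells are gone, and thresholds may shift only a little. Loss can start at the apex, so your basal picture could show the one region that escaped.

Here is how I would proceed.

1. Use all three ages. Apical loss can appear by about ten months, so your middle group may catch its onset.
2. Prepare whole mounts stained with phalloidin and an antibody to myosin VI.
3. Image along the entire spiral, note each field's distance from the apex, and locate your three frequencies on a mouse map.
4. Score inner and outer hair cells separately in 100-micrometer stretches. Inner cells may be nearly complete beside badly depleted outer rows. Add fields where gaps cluster.
5. Compute survival as 100 × older density / mean three-month density, matching place and stock.
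6. Plot survival beside amplitude change for each frequency. If they diverge, recheck the mapping and neighboring fields, but keep low counts that hold up. Scanning electron microscopy of spare ears can show the survivors' bundles, and quieter tones in any remaining mice may expose a deficit.

We do not know for certain why emissions persist. Survivors may suffice, basal cells may contribute, or the map may fit imperfectly. The size of the mismatch is also known only from males of one strain, so your own counts must decide what happened in your stock.

If the tissue proves unusable, write, "Emission amplitudes were maintained at 65/55 dB SPL. We did not measure outer hair cell survival and cannot exclude substantial loss." Leave out any claim of preserved regional outer hair cell function, since readers will picture intact rows.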